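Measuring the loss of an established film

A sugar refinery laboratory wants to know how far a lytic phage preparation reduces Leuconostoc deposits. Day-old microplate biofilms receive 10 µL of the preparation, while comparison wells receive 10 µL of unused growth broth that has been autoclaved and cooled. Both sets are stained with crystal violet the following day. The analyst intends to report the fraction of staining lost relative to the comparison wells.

A reference made from heat-inactivated phage stock can encourage biofilm, making losses look greater and gains smaller. Because experience with such stock is mixed, it should be checked as a separate treatment against plain medium whenever it is used.

Here, the autoclaved liquid is ordinary sterile broth, containing no lysate and added at the same volume. It is already the proper baseline, so the standard calculation applies. Subtract the blank, average each group, and calculate percentage loss as 100 × (1 − treated / comparison). Then summarize across independent experiments.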